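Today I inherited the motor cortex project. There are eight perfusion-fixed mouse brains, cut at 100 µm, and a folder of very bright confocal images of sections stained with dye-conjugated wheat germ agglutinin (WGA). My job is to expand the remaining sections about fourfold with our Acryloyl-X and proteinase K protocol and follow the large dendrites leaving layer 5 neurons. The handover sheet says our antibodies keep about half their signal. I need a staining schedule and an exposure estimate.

If I rushed, I would predict 1/128 of the present brightness, from 64-fold dilution and half retention, and could end up with nearly blank gels. That half belongs to antibodies. Acryloyl-X needs amines, WGA is short of lysines, and whatever fails to join the gel can wash away. The true factor is R/E³, where E is linear expansion and R is a retained fraction that the bright images cannot tell me.

So I want the pattern held by something that anchors itself. I will order biotinylated WGA, acrylamide-modified streptavidin and a biotin-linked dye now. My schedule uses starting values that I still have to validate.

1. On Monday I permeabilize lightly and leave sections overnight in 10 µg/mL biotinylated WGA.
2. On Tuesday I wash thoroughly and leave them overnight in 20 µg/mL modified streptavidin. It must be in place before gelation so that it copolymerizes where the lectin sat. I allow no free biotin, which would block the later dye.
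3. On Wednesday I wash and start Acryloyl-X anchoring, followed by gelation and digestion.
4. Once digestion ends, I wash out the protease and add 1 µM biotin-linked dye overnight, so the dye never meets the polymerization reaction.
5. The next morning I wash, expand and set exposures on those gels.

The loss is only qualitatively documented, and not every lab sees the same thing, so I will check it myself. One companion section gets the old conjugate. I will estimate its R by dividing integrated, background-subtracted signal after expansion by that before, matching anatomical volume and settings. Another gets no WGA, to expose endogenous biotin and stray binding.

At 100 µm, the middle may be poorly labeled, so I will plot intensity against depth. If it sags, I will incubate longer or obtain thinner sections. If it is low everywhere, I will try digesting less. Large dendrites are a realistic goal despite somewhat reduced labeling density, but I will not promise the finest axons.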